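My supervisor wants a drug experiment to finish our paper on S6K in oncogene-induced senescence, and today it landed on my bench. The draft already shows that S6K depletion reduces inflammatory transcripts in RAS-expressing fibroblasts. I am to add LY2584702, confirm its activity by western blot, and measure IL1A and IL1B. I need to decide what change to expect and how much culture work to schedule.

Phospho-S6 and cytokine expression come apart in these cells. Removing just one S6 kinase lowers cytokines while the band barely fades, and LY2584702 suppresses the band while IL1A and IL1B only dip. I therefore cannot promise a figure resembling our depletion figure, however clean my western is. The explanation is unsettled, and the pattern is known from only one drug and fibroblast model, so I will check it in a pilot.

I will pencil in a 20% drop, which is my assumption and corresponds to −log2(0.8) = 0.32 cycles. Dividing each pilot induction between drug and vehicle gives me the standard deviation s of the ΔCt differences. I then schedule 9.5(s/0.32)² + 3 inductions for 80% power at two-sided α = 0.025 per transcript. Even s = 0.3 means about a dozen. If time runs short, I will report how large an effect the confidence interval excludes.

Torin1 and double knockdown will run alongside, and I will check that the inhibitor preserves phospho-4EBP1 and arrest. With those in order, a nearly flat result can sit honestly beside our depletion data.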